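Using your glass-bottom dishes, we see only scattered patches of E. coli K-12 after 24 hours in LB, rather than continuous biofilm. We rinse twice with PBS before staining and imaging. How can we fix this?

The likeliest explanation is that K-12 forms weak biofilms on bare glass in LB, so patches at 24 hours are normal. Try LB without salt at 28 to 30 °C for 48 to 72 hours, which favors the curli fibers that help it adhere. Start from a 1:100 dilution of an overnight culture, keep the dish static and humidified, and gently replace the medium daily.

Rinsing may also be removing what has grown. The quickest check is to image one dish before and after washing. If coverage drops, exchange the liquid slowly at the wall, always leaving the glass covered, or fix with 4% formaldehyde for 15 to 20 minutes before rinsing. Look at the meniscus too, since E. coli often collects there rather than on the bottom.

If the glass is sparse even before washing, try a poly-L-lysine coating to improve initial attachment, although it can stress cells and is less suitable for viability or adhesion studies. Check your strain as well, because cloning strains such as DH5α are generally poor choices, and MG1655 stocks vary.

For a reliably thick layer, the best fallback is a curli-overproducing K-12 strain such as PHL628, or one carrying a derepressed F plasmid. If you must keep your strain, a tissue-culture-treated polymer imaging dish is worth comparing alongside the glass.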